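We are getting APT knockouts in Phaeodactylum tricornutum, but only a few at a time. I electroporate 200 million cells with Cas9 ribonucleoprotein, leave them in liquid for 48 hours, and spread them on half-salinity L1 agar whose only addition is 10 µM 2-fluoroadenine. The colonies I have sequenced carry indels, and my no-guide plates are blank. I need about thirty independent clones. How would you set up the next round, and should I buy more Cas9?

Change the agar before buying more enzyme. Supplement it with 5 µg/ml adenine, because plates containing only 2-fluoroadenine recover substantially fewer of the knockouts you have made.

Your blank controls and correct genotypes show that selection is stringent, but they cannot reveal edited cells that never grew. The supplement is easy to dismiss, since mutants lack the enzyme that salvages it and can synthesise purines anyway. You might also expect it to rescue unedited cells, yet selection holds. It may ease residual drug toxicity, although that explanation is unproven.

Here is how I would run the next round.

1. Make half-salinity L1 agar with 1.53 mg/L 2-fluoroadenine (10 µM) and 5 mg/L adenine free base (37 µM). Pour some of your present recipe too.
2. Electroporate as before, including the no-guide sample. Keep the 48 hours without drug, which gives existing APT protein time to fall.
3. Check viability with a small aliquot on plain agar. Adenine inhibits wild-type cells, so a supplemented plate would understate survival.
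4. Spread all the remaining cells, half on each recipe, at several densities. Treat the no-guide sample identically and expect it to stay blank on both.
5. Wait two weeks or longer, restreak, and sequence both alleles.
6. Compare the recipes using yield = colonies × fraction confirmed as edited ÷ cells plated.

There is little direct evidence on how large the improvement is, so use your own yield to decide how many electroporations thirty clones will take. In later rounds, plate the entire transformation at a density that gave separate colonies without background. Neither the adenine dose nor the recovery time is an established optimum, but both are sensible starting values. Continue to grow your wild-type cultures without adenine.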